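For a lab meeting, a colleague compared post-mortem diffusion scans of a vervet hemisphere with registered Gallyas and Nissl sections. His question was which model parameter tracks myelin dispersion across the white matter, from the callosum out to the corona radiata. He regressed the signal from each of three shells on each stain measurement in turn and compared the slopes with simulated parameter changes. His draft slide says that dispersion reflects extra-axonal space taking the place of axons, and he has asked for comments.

Refit with all the stain measurements in a single regression before presenting that conclusion. Moving from compact tracts into fanning regions usually lowers myelin density as it raises dispersion, so your slope probably describes both. The two changes reduce anisotropy in much the same way. The comparison therefore turns on the spherical mean, which responds to axonal fraction and ignores orientation. Even a slight dip contributed by density can hand near certainty to the explanation on your slide.

I would redo the work in this order.

1. Tabulate area fraction and structure tensor dispersion for Gallyas and Nissl, and look at their correlations, especially between the two Gallyas measures.
2. Reduce each shell to its l=0 and l=2 rotational invariants.
3. Fit those six responses against an intercept and all four centred measurements together. This is the step most likely to alter your answer.
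4. Form Δy = βδ, using the Gallyas dispersion coefficients and its 0.1th to 99.9th percentile range δ. Bootstrap the voxels for the covariance C. Nissl dispersion is not a safe substitute.
5. Generate roughly 20,000 plausible fixed-tissue parameter sets. Perturb one parameter at a time, trading fractions in pairs, and learn the derivative's mean μ and covariance Σ as functions of baseline signal. Read them off at your intercept.
6. Evaluate Δy under N(aμ, a²Σ + C), integrate over the size a in both directions, and normalise across candidates.
7. Overlay the observed and predicted patterns and check their chi-squared distance. Some candidate always wins, so label a poor match as unexplained.

If the mean terms flatten and orientation dispersion takes over, your first answer came from shared variance. Support for this reversal is still narrow, so show both fits side by side. Mention too that unmyelinated axons remain unadjusted for, and that combined parameter changes were not tested.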